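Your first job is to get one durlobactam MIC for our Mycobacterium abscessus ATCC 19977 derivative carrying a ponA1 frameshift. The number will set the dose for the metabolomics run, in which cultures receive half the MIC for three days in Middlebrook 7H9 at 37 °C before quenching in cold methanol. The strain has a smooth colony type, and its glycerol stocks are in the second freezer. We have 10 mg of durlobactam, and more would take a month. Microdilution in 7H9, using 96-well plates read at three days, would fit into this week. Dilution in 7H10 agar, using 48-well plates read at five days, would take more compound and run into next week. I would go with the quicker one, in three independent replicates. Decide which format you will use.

We want this MIC to set an exposure in 7H9 at 37 °C for three days, so the most useful measurement is one made under those conditions. Let us see whether anything would make broth misleading enough to justify agar.

Clumping can make mycobacterial broth endpoints hard to read, but that is mainly a problem with rough variants, and our strain is smooth. The ponA1 frameshift could slow growth or alter the envelope, but we have no indication that it prevents a three-day reading, which is normal for this rapid grower. The drug-free wells will show us whether growth is sufficient. Longer incubation matters for inducible macrolide resistance, but that mechanism does not apply to durlobactam.

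Durlobactam could lose potency in warm medium. However, the metabolomics cultures would experience much the same loss over the same period, so a broth MIC already takes it into account. Five days on agar would allow more time for decay, add exposure to warm molten agar and give us a number for a different medium. Even if that endpoint looked sharper, half of it would be a less reliable dose for our liquid cultures.

Supply also favours broth. If we assume a top concentration of 256 µg/mL and 200 µL per well, a twofold series uses about 0.1 mg. Three replicates should take under 1 mg even with pipetting excess, leaving most of our 10 mg for the main run.

We will use microdilution in 7H9 in 96-well plates, read at three days, with three independent replicates, as you proposed. I am confident that it is the right format for setting this dose.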